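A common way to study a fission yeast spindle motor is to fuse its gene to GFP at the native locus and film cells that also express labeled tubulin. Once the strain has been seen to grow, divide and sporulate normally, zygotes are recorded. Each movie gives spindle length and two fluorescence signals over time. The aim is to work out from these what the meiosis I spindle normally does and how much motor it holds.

Every spindle in such a movie was built with the tagged motor, so any activity the tag removes changes the object being measured. The procedure follows from this.

As a simple picture, let the native motor supply activity A, and let the fusion retain a fraction f. A spindle looks normal while fA exceeds a requirement R. Both A and R may vary with division, medium and phase. Normal rich-medium mitosis shows only that f > R/A there. If R/A is higher in meiosis I, the same fusion can fail in every zygote. Less motor per microtubule might narrow the margin, but that explanation is unproven. Spore counts add little, since abnormal spindles often complete division.

First, insufficient activity should resemble the mutant. Expect a partial version of its defects in meiosis I and score them directly, such as protrusions for Pkl1 or monopolar spindles for Cut7.

Second, f = 1 is guaranteed only without the tag, and meiosis changes both medium and division. Film tagged and untagged cells in rich-medium mitosis, mating-medium mitosis and meiosis I, attributing only excess defects to the fusion.

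Third, failure may come late. Take stacks each minute for three to four hours, through breakdown.

Fourth, each phase has its own requirement. Compare duration, length, velocity and defect frequency separately in assembly, metaphase plateau and anaphase elongation. Around 20 cells reveal large shifts. A defect of frequency p escapes n cells with probability (1 − p)ⁿ, and setting this to 0.05 gives an upper limit near 3/n.

Finally, and most importantly, measure only where the strains agree. For Pkl1-3×GFP, expect that to be late assembly, one minute before the plateau. Since meiotic spindles hold more tubulin, use line scans of sum projections to calculate Σ(GFP − background)/Σ(tubulin − background).

This ratio describes the fusion and may differ from native levels. Conclusions about affected phases require untagged strains or another tag.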